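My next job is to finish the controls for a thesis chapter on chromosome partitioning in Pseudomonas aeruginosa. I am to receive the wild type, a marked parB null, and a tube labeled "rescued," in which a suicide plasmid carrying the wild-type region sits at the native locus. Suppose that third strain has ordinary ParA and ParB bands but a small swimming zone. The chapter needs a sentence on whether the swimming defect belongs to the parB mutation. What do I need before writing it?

The plasmid is still in the chromosome. That means the "rescued" strain carries vector DNA, a duplicated region and the marked allele, so I cannot treat its locus as wild type. In this mutant, such an integrant can give normal-looking Par bands and still have faulty motility and even segregation, whereas a restored locus corrects both. The failure has only been noted without quantification, for one construct and one allele, and its cause is unknown. I should measure segregation rather than assume that it is either fixed or broken.

My priority is to make the missing fourth strain. I will check that the plasmid carries wild-type gidB-parA-parB and sacB, and integrate one that does into the null if necessary. Then I will select the second crossover on sucrose. Either allele can be left behind, so I need PCR and sequencing to identify true revertants.

Next I will grow all four strains in one medium and sample them at the same growth phase, since otherwise the anucleate frequencies won't be comparable. Growth, swimming, swarming and ParB foci each get their own measurement, alongside blots for both proteins.

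A null can produce roughly 2% anucleate cells when growing exponentially in rich medium. I will count at least 1,000 cells each from the null and integrant, and about 5,000 each from the revertant and wild type. If I see none in N cells, I will give about 3/N as the 95% upper bound.

I also want to know whether the construct does harm. I will put it into wild type and null, compare a few independent clones with their parents for motility and anucleate cells, and redesign it if it impairs the wild type. Separating loss of ParB from a polar effect still requires successful complementation, because reversion repairs both.

If the revertant swims normally, I will write that the defect maps to the disrupted parB locus. If it doesn't, I will search for a secondary mutation.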